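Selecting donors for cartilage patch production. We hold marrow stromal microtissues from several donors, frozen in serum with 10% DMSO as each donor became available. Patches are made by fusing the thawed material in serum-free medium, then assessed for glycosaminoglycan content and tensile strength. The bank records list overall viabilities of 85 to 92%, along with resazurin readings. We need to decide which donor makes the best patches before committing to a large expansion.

The usual approach is to dilute each vial straight into fusion medium and trust the viability record, but this can kill the very cells that must form the joints. The presumed cause is oncotic shock, an abrupt fall in the osmotic pressure exerted by proteins. Dead surfaces leave lasting, glycosaminoglycan-poor seams, so a donor ranking could partly reflect washing damage.

1. Choose vials of matching culture age, preferably five days, because younger microtissues fuse better. Thaw at 37 °C and use warm solutions throughout.
2. Wash each 1 mL vial's contents in 10 mL of DMSO-free medium containing 90% serum. This matters most, as it clears DMSO without also withdrawing protein.
3. Soak for five minutes in 50% serum and another five in 10% serum, so that protein falls in stages. Then wash and resuspend in serum-free chondrogenic medium.
4. Locate dead cells by confocal live/dead imaging, with an ethanol-killed control. A 500 µm microtissue can lose its outer 10 µm and still be 88% viable. Resazurin alone is also misleading, since its signal can fall after thawing even when cells survive.
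5. Replace batches with dead surfaces where possible, because the seams can outlast two weeks of culture.
6. Fuse every donor's material at 2% oxygen, since 20% produces pale joints of its own.
7. After fourteen days, inspect the interfaces and measure the Alcian blue-positive area fraction. Then compare glycosaminoglycan and strength in companion patches. Even well-washed stromal constructs may be slightly paler than never-frozen ones.

Before ranking the whole bank, run a pilot with stepwise-washed, directly diluted and never-frozen microtissues, matched for donor, age and oxygen. The supporting evidence is sparse and in vitro, and extra washes also alter DMSO removal, so the mechanism remains unproven. Use the pilot to measure the loss in your own material, including any effect on strength.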